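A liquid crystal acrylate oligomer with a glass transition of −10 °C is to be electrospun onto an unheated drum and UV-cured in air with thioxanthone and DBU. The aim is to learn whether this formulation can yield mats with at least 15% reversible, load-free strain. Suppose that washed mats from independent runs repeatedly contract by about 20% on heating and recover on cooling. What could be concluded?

Model answer. These fibers remain fluid until they are crosslinked. Where order leaks away during a setting reaction, a sluggish reaction can make a good material look poor. For such oligomers, an unheated drum can preserve less definition and alignment than one near 50 °C, probably because curing is slower. A failure to actuate would therefore be ambiguous.

However, that effect could mislead us here only by hiding a capability, and these mats display the capability. Whatever alignment was lost during collection, enough remained to exceed the target. A better result from a warm drum would leave the answer unchanged, and nobody has asked for the maximum strain.

The result can be read at face value. The formulation meets the 15% requirement, and no heated run is needed to say so.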